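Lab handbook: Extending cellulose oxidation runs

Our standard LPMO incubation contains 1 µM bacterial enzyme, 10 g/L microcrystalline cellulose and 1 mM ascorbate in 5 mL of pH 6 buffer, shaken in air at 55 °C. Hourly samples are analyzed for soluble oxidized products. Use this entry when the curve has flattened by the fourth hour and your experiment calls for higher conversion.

Such curves arise when active enzyme, reductant or accessible cellulose runs short. The enzyme can go first, even well below its melting temperature, leaving enough of the others to continue.

1. Confirm the plateau at two times, because a slow reaction can look stopped.
2. Divide product concentration by starting ascorbate concentration. One cleavage takes roughly one ascorbate, so 0.2–0.5 means some may remain. Bound products and side reactions make this only a hint.
3. Prepare five aliquots: unsupplemented, copper-loaded enzyme only, ascorbate only, enzyme with ascorbate, and cellulose with ascorbate. Use the original doses. Never omit the enzyme-only aliquot, since it reveals whether usable reductant is left.
4. After about 20 hours, filter and treat the filtrate with endoglucanase, which simplifies quantification to oxidized dimers and trimers. Adjust for dilution so that gains are comparable.
5. If enzyme only restarts production, use it alone unless including ascorbate does better. Replenishing both by habit can depress yield, probably through excess peroxide, and the penalty varies among enzymes.
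6. Retest before every further round, because the reductant is finite.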